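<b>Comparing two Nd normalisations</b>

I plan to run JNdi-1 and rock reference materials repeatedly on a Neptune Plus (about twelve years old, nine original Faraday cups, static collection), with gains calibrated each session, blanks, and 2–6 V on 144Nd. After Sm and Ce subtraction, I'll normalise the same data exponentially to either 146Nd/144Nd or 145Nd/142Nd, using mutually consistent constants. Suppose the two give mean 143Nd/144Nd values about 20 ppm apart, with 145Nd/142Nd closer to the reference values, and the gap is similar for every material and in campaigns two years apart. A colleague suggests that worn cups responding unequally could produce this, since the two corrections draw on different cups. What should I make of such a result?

Let's follow the neodymium from solution to ratio. Chemistry can leave Ce on mass 142 and Sm on 144, but those residues vary among rocks and are nearly absent from JNdi-1. Blanks would matter more at low signal. A gap shared by every material points further downstream.

At the plasma and cones, light ions are preferentially lost, giving a bias of roughly 1% per mass unit. The exponential law only approximates this, and the leftover error grows with the distance between the mean masses of the measured and normalising pairs. For 143/144 that mean is 143.5. For 145/142 it is also 143.5, whereas for 146/144 it is 145. We can estimate the sensitivity as 1% times 1.5/144, roughly 100 ppm between exponential and power laws. A modest departure from exponential behaviour thus gives 20 ppm with 146/144 and almost nothing with 145/142.

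Next the ions enter the cups, where some charge can escape as secondary particles. Gain calibration tests only the amplifiers, so your colleague's mechanism would pass unnoticed. We would need about 40 ppm of relative efficiency error in 146/144, or 60 ppm in 145/142, which old cups can reach. It would also affect every material alike. However, wear could favour either normalisation and tends to evolve with use. Two stable years count mildly against it, while the mass bias explanation specifically predicts which scheme wins.

Our likeliest reading is therefore that 145Nd/142Nd really does remove non-exponential mass bias better, although these data cannot exclude a cup contribution. Before assigning the whole gap, we should rerun JNdi-1 with the masses shifted by one cup, since amplifier rotation won't test this. A mass bias residual will persist and follow mean mass across the other Nd ratios, whereas a cup effect will change. Referencing each scheme to its own JNdi-1 value should remove most of the offset either way.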